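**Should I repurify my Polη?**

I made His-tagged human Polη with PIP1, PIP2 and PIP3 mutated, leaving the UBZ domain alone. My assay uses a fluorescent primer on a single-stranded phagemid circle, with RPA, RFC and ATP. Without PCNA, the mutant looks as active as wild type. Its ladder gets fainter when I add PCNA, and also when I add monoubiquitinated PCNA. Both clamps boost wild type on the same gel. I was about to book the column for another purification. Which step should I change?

**Best answer**

Cancel the booking, because this is how a good triple PIP mutant behaves. Losing clamp binding does not make the enzyme indifferent to the clamp. Once RFC loads PCNA, the primer end seems to become less accessible, and Polη needs PIP1 or PIP3 to get past that. The UBZ gives a boost only if some PIP box survives, so ubiquitinated PCNA inhibits your construct too.

To document it, quantify the share of primer extended beyond a set length in every lane. Divide each plus-clamp share by that enzyme's minus-PCNA share. You want both quotients below one for the mutant and above one for wild type. Judge the enzyme's health from the minus-PCNA lane, which you say is normal.

Then repeat with RFC left out. If loading causes the drop, the drop should disappear. That check is worthwhile because the obstruction is an inference from limited gel evidence. There is no established size for the decrease, so take any cutoff from your own repeats with verified protein.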